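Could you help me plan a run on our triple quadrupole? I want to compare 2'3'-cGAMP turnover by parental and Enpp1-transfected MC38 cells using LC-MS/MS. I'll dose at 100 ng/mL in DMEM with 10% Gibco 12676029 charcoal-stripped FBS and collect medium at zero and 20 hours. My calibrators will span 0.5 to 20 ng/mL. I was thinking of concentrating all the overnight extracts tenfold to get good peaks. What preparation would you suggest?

Your peaks will reflect whatever cGAMP the cells and medium leave behind, and on parental MC38 in this serum that is nearly all of it. These cells lack ENPP1, whereas transfectants with the active enzyme degrade cGAMP. Changing the detector changes none of that. Concentrating tenfold could put parental extracts near 1,000 ng/mL, far above your top calibrator.

First, incubate your dose for 20 hours at 37 °C in replicate wells with and without serum, omitting cells and inhibitor. Proceed if both match time zero within replicate spread. Swap lots if only serum causes loss, and inspect handling and measurement if the serum-free wells drop too.

With a passing lot, culture the cells without a stabilizing inhibitor, which would stop the turnover you want to see. Try a 20-fold overall dilution for parental, cell-free and starting samples, aiming for 5 ng/mL, and match the calibrators' matrix to the samples. Inject transfectant samples at both 20-fold and twofold dilution. Concentrate a reserved aliquot only if both fall below range.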